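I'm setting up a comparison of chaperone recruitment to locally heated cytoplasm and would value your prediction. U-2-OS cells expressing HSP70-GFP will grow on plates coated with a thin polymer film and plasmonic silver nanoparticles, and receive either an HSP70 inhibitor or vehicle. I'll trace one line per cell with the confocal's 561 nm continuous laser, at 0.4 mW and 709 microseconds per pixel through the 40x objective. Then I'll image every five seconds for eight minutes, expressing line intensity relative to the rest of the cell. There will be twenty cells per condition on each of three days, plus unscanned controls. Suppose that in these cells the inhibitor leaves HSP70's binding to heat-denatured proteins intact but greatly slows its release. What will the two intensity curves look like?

The brightness of your line reflects the balance between HSP70 arriving at denatured protein and leaving it. With binding intact and release slowed, the inhibitor should mainly affect the later part of the curve.

I did consider whether the light itself could damage proteins, since unscanned cells would not reveal that. However, proteins and GFP absorb very little at 561 nm, and each pixel gets only about 0.3 microjoules, while the silver layer absorbs far more strongly. Direct damage would have to rival the heating to matter, which is unlikely. Scanning cells on silver-free plates would confirm this.

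Slow release could also tie up HSP70 on its everyday clients, leaving less available for recruitment. That might soften the initial rise, particularly after long pretreatment, but a thin line needs only a small share of an abundant, overexpressed protein. It would take severe depletion to obscure the difference in decay.

I expect both curves to start near a ratio of one and climb within seconds at broadly similar rates. The vehicle curve should peak at roughly one to two minutes, then decline as HSP70 lets go and its substrates are refolded or cleared, though it may not reach baseline by eight minutes. The inhibitor curve should reach a later and probably higher maximum, then plateau or fall much more slowly. Your clearest comparison will be the fraction of peak excess signal remaining at eight minutes, which should be distinctly greater with inhibitor.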